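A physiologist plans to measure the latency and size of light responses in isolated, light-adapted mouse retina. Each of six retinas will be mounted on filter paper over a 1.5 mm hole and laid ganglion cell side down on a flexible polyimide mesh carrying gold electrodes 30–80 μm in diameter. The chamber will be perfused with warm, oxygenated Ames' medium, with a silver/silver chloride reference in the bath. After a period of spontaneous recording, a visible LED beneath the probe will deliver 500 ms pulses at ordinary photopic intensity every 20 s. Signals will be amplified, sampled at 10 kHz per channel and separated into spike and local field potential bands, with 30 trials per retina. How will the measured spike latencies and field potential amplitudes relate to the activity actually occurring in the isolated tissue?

The measurements should faithfully reflect the tissue's activity, giving spike latencies to well within a millisecond and the local extracellular field potential at each electrode.

Sampling at 10 kHz provides a point every 0.1 ms, whereas ganglion cells typically respond tens to a few hundred milliseconds after a light step. Thirty trials give good latency estimates and reduce random noise in the averaged field potential roughly fivefold. As in any extracellular recording, amplitudes depend on how closely the tissue contacts each site.

Because the LED shines through the probe, one might wonder whether it generates voltages in the electrodes themselves. Appreciable photoelectric or heating artifacts generally require a semiconductor or intense illumination, such as that used in optogenetics. These electrodes are gold, and ordinary photopic light is orders of magnitude dimmer. Any small switching transient would also coincide with light onset or offset, before phototransduction and synaptic transmission could produce spikes. The delayed ON and OFF spikes and the slower field potentials can therefore be read as retinal responses.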